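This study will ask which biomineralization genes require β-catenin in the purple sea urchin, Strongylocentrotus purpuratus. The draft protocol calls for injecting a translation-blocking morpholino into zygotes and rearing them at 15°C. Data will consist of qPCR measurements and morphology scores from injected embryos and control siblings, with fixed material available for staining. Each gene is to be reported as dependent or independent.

**Primary comparison.** We will add a group injected with plain morpholino before fertilization and base the classification on its comparison with controls. Zygote injection will be analyzed alongside it.

**Rationale.** In *Paracentrotus lividus*, a block before fertilization removes skeletogenic expression, while photorelease 20 minutes afterward leaves it within twofold of controls by qPCR. Most embryos are animalized either way. Whether zygote injection, a different morpholino or our species spares expression in this manner is not established. Running both timings will show whether it happens in our system.

**Evidence of an adequate block.** We will assay the skeletogenic marker *tbr* and the endoderm marker *foxA* in every group, and require loss of both in the early group before interpreting any unchanged gene. Morphology will not substitute for this. Nor will *foxA* alone, which in *P. lividus* is lost even with release at 4 hours.

**Sampling.** Two stages will be collected to separate activation from maintenance. The 10- and 15-hour collections suited to *P. lividus* at 18°C will be rechecked against the development of our own controls before times are fixed.

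**Spatial analysis.** Candidates and markers will be examined by in situ hybridization, because whole-embryo measurements can miss expression that has become confined to fewer, scattered cells.

**Classification.** A gene removed by the early block will be reported as dependent, even if zygote injection leaves it intact. An unchanged gene will remain unresolved if only zygote data are available or if either marker persists in the early group. We will report independence only when both abundance and pattern are preserved under a pre-fertilization block that removes both markers.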